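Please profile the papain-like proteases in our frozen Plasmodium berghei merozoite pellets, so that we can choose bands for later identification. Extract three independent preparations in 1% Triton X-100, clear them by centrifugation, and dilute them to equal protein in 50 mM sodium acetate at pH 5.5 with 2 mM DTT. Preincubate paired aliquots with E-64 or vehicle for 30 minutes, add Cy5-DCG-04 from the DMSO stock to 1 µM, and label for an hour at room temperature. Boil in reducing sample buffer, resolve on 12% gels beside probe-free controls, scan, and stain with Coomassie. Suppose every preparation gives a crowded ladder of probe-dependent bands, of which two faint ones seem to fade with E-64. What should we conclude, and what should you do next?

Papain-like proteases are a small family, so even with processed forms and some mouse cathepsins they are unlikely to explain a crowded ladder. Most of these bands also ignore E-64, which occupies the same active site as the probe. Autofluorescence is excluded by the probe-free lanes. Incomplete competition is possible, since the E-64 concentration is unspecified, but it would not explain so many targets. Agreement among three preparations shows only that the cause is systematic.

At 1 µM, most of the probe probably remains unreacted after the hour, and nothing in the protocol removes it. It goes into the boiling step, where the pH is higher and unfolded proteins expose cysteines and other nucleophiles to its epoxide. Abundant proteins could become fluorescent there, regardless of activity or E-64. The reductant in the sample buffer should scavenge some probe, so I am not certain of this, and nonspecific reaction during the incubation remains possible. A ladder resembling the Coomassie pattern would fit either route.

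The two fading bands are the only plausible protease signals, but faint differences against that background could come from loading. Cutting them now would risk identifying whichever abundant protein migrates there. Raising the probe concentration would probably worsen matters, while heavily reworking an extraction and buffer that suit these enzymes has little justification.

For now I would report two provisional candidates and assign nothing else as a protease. Washing before the boil could not remove label attached during incubation, so I also need to know whether the probe itself can be made more selective. Nothing in these results would reveal how. Experimental results suggest that the ethyl ester in the stock tends to tag many unrelated proteins in extracts, and that converting it to the free acid reduces this. The support is thin, and the suggestion that the carboxylate helps position it in the active site is unproven.

My next step would be to treat the probe with 10 mM NaOH in 10% DMSO for one hour and use it immediately at 1 µM. I would run it beside the untreated ester at equal protein loads, with E-64 and vehicle for each. One extra lane, given probe only in sample buffer, would test the boiling worry. Fewer resistant bands with the competed ones preserved would justify switching to the acid, and I would pick only bands competed in every preparation.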